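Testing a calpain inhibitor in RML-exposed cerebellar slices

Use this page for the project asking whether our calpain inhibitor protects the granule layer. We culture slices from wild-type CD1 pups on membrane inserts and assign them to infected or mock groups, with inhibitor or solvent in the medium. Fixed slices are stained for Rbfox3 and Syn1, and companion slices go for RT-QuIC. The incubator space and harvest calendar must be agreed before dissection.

Stained area falls when neurons and synapses are lost, and in these slices that happens at roughly the pace of disease in the mouse. Prion load levels off near week eleven, but expect visible loss only from week twenty.

1. Reserve 24 weeks and set day 168 as the main comparison. Stopping at twelve weeks probably leaves the inhibitor nothing to prevent.
2. Harvest every 28 days, saving most slices for days 140 and 168, when the groups can be expected to separate.
3. Allow 72 mL of dosed medium per insert, plus overage, for three 1 mL changes weekly. Start a spare batch, because only good cultures last the distance.
4. Track seeding activity in solvent-treated infected slices, and cross-check protease-resistant prion protein, since the two can diverge late. Provisionally expect damage nine to ten weeks after the plateau.
5. Average three granule-layer fields per slice to reduce sampling noise. Continue through normal-looking staining on days 84–112, which is expected.
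6. Require loss in infected controls against age-matched mocks before scoring protection. The dates are thinly supported, and without that loss the run is inconclusive.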